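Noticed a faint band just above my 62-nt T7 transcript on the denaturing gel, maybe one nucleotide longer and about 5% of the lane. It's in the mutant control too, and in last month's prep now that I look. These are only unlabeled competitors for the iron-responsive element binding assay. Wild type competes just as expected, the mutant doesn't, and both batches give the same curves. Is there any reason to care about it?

No, not for this experiment. It's almost certainly the usual N+1 product, made when T7 polymerase adds an untemplated nucleotide to the 3′ end of a runoff transcript, and 5% is a modest amount.

An extra base at the end shouldn't affect binding to the IRE hairpin, and even if that fraction were inactive, it would shift your effective competitor concentration by only 5%. Your mutant control and matching batches already show that the assay is behaving, so keep using both preps.

It would only be worth removing if you later needed an exact 3′ end, for example for ligation or crystallography.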